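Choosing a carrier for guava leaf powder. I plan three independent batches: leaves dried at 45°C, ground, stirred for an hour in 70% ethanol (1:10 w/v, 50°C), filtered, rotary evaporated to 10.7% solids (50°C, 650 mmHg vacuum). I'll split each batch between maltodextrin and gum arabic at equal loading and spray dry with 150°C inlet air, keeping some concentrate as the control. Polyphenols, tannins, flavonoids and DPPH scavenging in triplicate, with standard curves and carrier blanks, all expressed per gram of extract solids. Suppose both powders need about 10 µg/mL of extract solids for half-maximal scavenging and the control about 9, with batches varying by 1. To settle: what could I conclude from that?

I start with what separates the powders from the control: they contain carrier and have been spray dried. Leaf drying, extraction and evaporation are shared within each batch, so losses there cancel. Expressing everything per gram of extract solids removes dilution by the carrier, which would otherwise make the powders look much weaker.

Could the carrier supply activity and hide a loss? Gum arabic has slight scavenging activity, but at 10 µg/mL of extract I would expect only tens of µg/mL of carrier at ordinary loadings. That is far too little to rival guava polyphenols, and the blanks cover it anyway.

What a blank would not correct is incomplete release of the extract. Both carriers dissolve poorly in strong alcohol and could trap phenolics, so I would dissolve the powders in water first and bring the control to the same final solvent. But trapping would make the powders look worse, and they are already within about 10% of the control, which leaves little room for it. Residual moisture, roughly a few percent, would push the same way if uncorrected. Neither is large enough here to change my reading.

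So I would conclude that both powders retain roughly 90% of the concentrate's DPPH scavenging potency, since 9 divided by 10 is 0.9, and that this assay gives no reason to prefer either carrier. The apparent loss is about the size of the batch variation, so I would call it real only if the paired differences within batches consistently support it. Three batches would not establish exact equivalence, and without a carrier-free dried sample I could not say that the carriers caused the good retention. If the polyphenol, tannin and flavonoid results agree, I would choose on yield, moisture uptake, solubility, storage stability and cost, with cost usually favouring maltodextrin.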